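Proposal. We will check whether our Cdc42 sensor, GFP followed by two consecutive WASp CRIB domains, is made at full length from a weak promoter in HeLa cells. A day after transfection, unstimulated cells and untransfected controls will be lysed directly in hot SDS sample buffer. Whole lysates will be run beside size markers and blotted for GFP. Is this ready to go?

Review. Cross-reacting antibody bands are the usual worry, but the untransfected lane will identify them. The repeated binding domain also caught my eye, since repeats can amplify weak attractions and move a protein to the wrong compartment. This pair does settle on the plasma membrane of resting HeLa cells, perhaps by binding lipids. That spoils the baseline for relocation imaging, where a dimeric tag or a fluorescent protein between the domains serves better.

To mislead you, though, the effect needs a measurement that depends on where the protein sits. Hot SDS dissolves membrane-bound and cytosolic sensor alike, and you discard no fraction. The rim may well be there, but it cannot change the length of the polypeptide. Run the blot as written, and compare the band with the mass predicted for the complete fusion.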